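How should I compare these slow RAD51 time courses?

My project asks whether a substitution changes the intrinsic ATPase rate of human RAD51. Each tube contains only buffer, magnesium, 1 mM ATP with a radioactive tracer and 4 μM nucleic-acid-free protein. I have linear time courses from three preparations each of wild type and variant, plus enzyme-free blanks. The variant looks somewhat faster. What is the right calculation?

Most people would subtract the blank and compare slopes per protomer, and that is correct here.

Extra care is needed when comparing ssDNA-stimulated rates, because DNA well beyond about 3 nucleotides per protomer can depress wild-type activity and disguise a slower variant. Your tubes contain no DNA, and your question concerns intrinsic activity, so there is no ratio to optimize.

Multiply the fraction hydrolyzed by 1,000 μM, fit the result against time in minutes and subtract the blank slope. Divide by 4 μM to obtain ATP hydrolyzed per protomer per minute. Treat each preparation as one replicate, and report the difference between the means with a Welch confidence interval.

Because basal RAD51 activity is so low, a trace of another ATPase could matter. Check that the difference holds across preparations and that activity tracks RAD51 through the last column. If it does, report faster DNA-independent hydrolysis at 1 mM ATP. That finding stands by itself, although it does not predict the DNA-stimulated rate.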